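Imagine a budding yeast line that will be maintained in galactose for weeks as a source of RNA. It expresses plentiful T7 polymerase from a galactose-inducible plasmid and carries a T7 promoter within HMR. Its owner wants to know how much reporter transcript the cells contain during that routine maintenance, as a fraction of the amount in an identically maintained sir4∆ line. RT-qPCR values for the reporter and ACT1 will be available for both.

Each reporter reading reflects transcript abundance multiplied by RNA input. Dividing by ACT1 cancels input, giving R. The escaping fraction is therefore R(SIR+)/R(sir4∆), and it describes whichever growth condition supplied the RNA.

That dependence misleads when continuous cultures stand in for the early block, since repression is about 200-fold two hours after induction but about 2.5-fold in continuous galactose. Here, however, prolonged galactose growth is itself the condition being asked about, whatever causes the escape. Sample the maintained cultures at matched density, calculate the fraction, and report it for continuous growth.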